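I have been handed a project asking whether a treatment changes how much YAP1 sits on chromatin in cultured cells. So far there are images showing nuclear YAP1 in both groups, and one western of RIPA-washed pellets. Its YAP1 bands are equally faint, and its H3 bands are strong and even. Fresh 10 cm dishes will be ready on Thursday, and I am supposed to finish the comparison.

A quick verdict of "little binding, no change" could mistake extraction for biology. RIPA can strip YAP1 from both groups and erase a difference without disturbing H3. For localization alone, I would keep ordinary fractionation and compare it with imaging. For binding through harsh washes, I need to trap the complexes before lysis.

I will give each rinsed dish 6 mL of PBS with freshly diluted 1 mM DSP, a reducible, cell-permeable crosslinker, for 30 minutes at room temperature. Quenching takes 180 µL of 1 M Tris pH 8.0 and 15 minutes.

After rinsing, I will extract in 400 µL of detergent lysis buffer containing 6 M guanidine hydrochloride, RNase and protease inhibitors, without reductant. That should remove most background, including actin. I will spin cold at 15,000 × g for 10 minutes and wash five times with PBS, because guanidine precipitates SDS. Only then do I sonicate in LDS with DTT and heat for 10 minutes at 70°C.

The evidence is largely qualitative and varies between labs, so I need uncrosslinked controls and matched staining. Since insolubility does not prove binding, I will also test release by micrococcal nuclease.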